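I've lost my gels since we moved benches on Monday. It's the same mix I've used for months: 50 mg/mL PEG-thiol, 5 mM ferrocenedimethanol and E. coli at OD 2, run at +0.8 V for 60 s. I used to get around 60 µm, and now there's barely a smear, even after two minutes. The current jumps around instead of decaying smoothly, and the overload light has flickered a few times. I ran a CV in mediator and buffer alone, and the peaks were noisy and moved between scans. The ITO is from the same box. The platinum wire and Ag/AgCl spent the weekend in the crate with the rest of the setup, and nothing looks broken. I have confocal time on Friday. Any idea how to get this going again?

Your Ag/AgCl reference most likely dried out or trapped a bubble in the crate. Without good reference contact the potentiostat can't control the potential, which explains the wandering peaks, jumpy current and overloads. Since it happens in mediator and buffer alone, leave your recipe as it is.

The quickest test is to borrow a good reference and repeat that CV. You want overlapping scans with peaks centered around +0.2 to +0.25 V. Then work through these as needed:

- If the swap cures it, refill yours with the specified KCl or NaCl solution, flick any bubbles away from the frit, and soak the tip overnight in the same solution. It should read steadily within about 20 mV of a matching good reference on a multimeter, with both in the same salt solution. Otherwise, replace the frit or electrode.
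- If it's still noisy, suspect a lead loosened or swapped in the move. Reseat everything, check continuity while wiggling each cable, and make sure the clip grips the ITO's conductive face and stays dry. Check the platinum wire's joint too.
- If the connections are sound, test the instrument with a 10 kΩ resistor, with the working lead on one end and counter and reference on the other. At 0.5 V you should get a steady 50 µA. Noise here points to the cable, instrument or new bench, so try another grounded outlet with nearby stirrers switched off.

If you can't borrow a reference, put clean silver wire in household bleach for 15 to 30 minutes and rinse well. It works in a chloride-containing buffer such as PBS, though its potential will differ, so run a CV and deposit about 0.55 V above the midpoint of the peaks.

Order a spare reference today and store both wet. Once the CV is stable, go back to 60 seconds and make a test gel by Thursday, so Friday's samples are a routine run.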